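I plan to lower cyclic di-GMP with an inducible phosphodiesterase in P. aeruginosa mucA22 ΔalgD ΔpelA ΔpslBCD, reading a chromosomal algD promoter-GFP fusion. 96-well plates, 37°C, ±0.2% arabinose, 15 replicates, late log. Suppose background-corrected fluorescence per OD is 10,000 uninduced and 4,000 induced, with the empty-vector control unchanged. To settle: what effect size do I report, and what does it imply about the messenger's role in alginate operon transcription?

The obvious reading is a 60% fall in reporter output, or 2.5-fold, with the empty vector excluding an effect of arabinose itself. Could deleting pel and psl have manufactured this? Those polysaccharides are tied to cyclic di-GMP signalling, so their loss might shift the baseline. However, induced and uninduced wells carry identical deletions, and induction cannot change polymers that neither makes. Removing them also prevents differences in clumping from distorting OD. The reading therefore holds. I will report a 60% reduction, with a confidence interval from the replicates, and conclude that cyclic di-GMP promotes alginate operon transcription, directly or indirectly, in this mucA22 background.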